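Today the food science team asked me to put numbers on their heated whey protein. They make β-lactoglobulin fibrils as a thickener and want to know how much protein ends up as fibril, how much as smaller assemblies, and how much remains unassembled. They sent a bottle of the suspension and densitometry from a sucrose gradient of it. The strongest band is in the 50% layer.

That band could contain dense oligomers as well as fibrils, so I need fibrils measured separately. I'll pellet them without sucrose (100,000g, 30 minutes) and take the proportional drop in supernatant concentration as the fibril share. Only the supernatant then gets divided on a gradient: protein running with an unheated control counts as unassembled, and everything deeper as oligomer. I'll multiply both proportions by the share that stayed soluble. My precedent is mainly one synuclein variant, so I'll check by microscopy that the whey pellet is fibrillar and the supernatant is free of fibrils.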